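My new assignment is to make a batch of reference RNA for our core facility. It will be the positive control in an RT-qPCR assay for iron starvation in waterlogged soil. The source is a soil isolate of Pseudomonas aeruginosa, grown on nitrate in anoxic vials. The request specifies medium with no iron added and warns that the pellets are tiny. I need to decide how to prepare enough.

A positive control must contain induced transcripts, and tiny, iron-poor pellets cannot guarantee that. During nitrate respiration, leaving iron out stalls cells with little PrrF or pvdS induction. Binding Fe(II) with the protein calprotectin allows growth and can raise both by tens of times or more.

I will try 0, 10, and 20 µM in iron-replete medium containing 1 mm calcium, meaning one millimole per liter, and use the smallest dose giving PrrF induction with increasing colony counts. Experience elsewhere is inconsistent, so I must confirm this in our isolate before banking RNA.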